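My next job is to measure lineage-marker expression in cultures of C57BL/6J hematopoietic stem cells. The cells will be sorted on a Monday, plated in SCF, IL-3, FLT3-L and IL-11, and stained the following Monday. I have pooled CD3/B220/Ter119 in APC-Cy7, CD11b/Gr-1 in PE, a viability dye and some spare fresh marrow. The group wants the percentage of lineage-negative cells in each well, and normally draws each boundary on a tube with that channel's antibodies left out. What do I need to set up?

This medium and antibody pool make me think of mast cells. They build up in long-term mouse marrow cultures with IL-3 and can bind antibodies nonspecifically, giving a dim smear that a fluorescence-minus-one (FMO) gate counts as lineage-positive. With lineage-depleted marrow at two weeks or later, I would add matched isotype controls to the otherwise complete panel and gate on that tube wherever it stained higher.

But I am starting with sorted stem cells and reading them after one week. Those cultures have no mast cells yet, and the artifact is absent. What I need to account for is autofluorescence and spillover spread, which is exactly what an FMO shows.

These are my steps.

1. I'll harvest and count each well, then pool a little from each to supply control cells with the same background as my samples.
2. I'll prepare unstained cells and single-color controls to set up the detectors and compensation.
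3. I'll stain the samples with the full panel. Beside them I'll make one FMO without the APC-Cy7 pool and another without CD11b/Gr-1, keeping volumes, incubation times and washes identical.
4. I'll stain the fresh marrow too, to confirm that the antibodies pick out known positives.
5. I'll acquire everything at the same settings and exclude debris, doublets and dead cells.
6. I'll put each boundary at the upper edge of the corresponding FMO population and apply it to all the wells.
7. I'll divide the number of cells below both boundaries by the number of live singlets and multiply by 100.

An isotype tube would be expected to agree with the FMO in these cultures, so I have no reason to raise the boundary. I'll use the group's usual FMO gates and report the percentages they give.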